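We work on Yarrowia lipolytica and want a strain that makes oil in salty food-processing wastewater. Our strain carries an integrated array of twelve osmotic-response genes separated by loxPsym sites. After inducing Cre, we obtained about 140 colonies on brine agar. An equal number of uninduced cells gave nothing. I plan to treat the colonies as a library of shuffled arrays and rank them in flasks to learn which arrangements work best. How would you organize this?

Before filling any flasks, find out how many arrays actually changed. Your empty control establishes that growth depended on the treatment, but it cannot reveal unshuffled survivors in the treated culture. Where recombination kills or slows cells, those that avoid it, including Cre mutants, gain ground. In baker's yeast, more than half of stress-selected colonies can be unrearranged. That expectation has narrow support and may not transfer to your array, so measure it directly.

1. Pick isolates at random from the 140, regardless of size. Run PCR with primers flanking the loxPsym sites, since testing only for gene presence misses inversions. Sequence some isolates that look parental, and examine split reads and coverage.

2. Calculate p + (1 − p)q. Here p is the share positive by PCR, and q is the share of sequenced negatives that prove rearranged. Give both sets of counts and the uncertainty.

3. For a better library, make survival require a heritable record of Cre activity. In a ura3 leu2 host, put URA3 and LEU2 facing each other, without start codons, between oppositely oriented wild-type loxP sites. Supply one promoter and start codon upstream. Inversion converts Ura+ cells to Leu+, and these sites do not recombine with loxPsym. Confirm that the cassette works in Yarrowia.

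4. Follow switching and viability over time, including an uninduced sample. Choose an exposure that leaves plenty of living, switched cells.

5. Apply both selections together, on leucine-free agar with just enough brine to prevent parental colonies. This is the change most likely to improve your library. Expect few survivors, and repeat the genotyping, because a flipped reporter does not prove that the array changed.

6. Rank the confirmed variants and look for junctions shared by independent isolates. If crosses are practical, check that the array segregates with tolerance. Rebuild the best arrangements in the parent, and measure expression near their junctions, since an inversion can suppress a gene by separating it from its 3′ untranslated region.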